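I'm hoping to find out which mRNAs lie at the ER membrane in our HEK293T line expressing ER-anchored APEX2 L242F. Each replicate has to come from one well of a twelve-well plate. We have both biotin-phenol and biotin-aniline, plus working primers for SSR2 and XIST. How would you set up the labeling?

Choose biotin-aniline at 5 mM, because the familiar 0.5 mM would recover less RNA from your small wells. Cells tolerate the probe well, and labeling should remain local. Avoid taking biotin-phenol that high, as it markedly increases stray RNA capture. Preincubate for half an hour at 37°C; 10 seconds in 1 mM peroxide is then enough before quenching and prompt extraction. Treat 5 mM as a starting point that still needs checking: include 0.5 mM biotin-aniline wells, and confirm that the higher dose retrieves more SSR2 with no drop in SSR2 recovery relative to XIST.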